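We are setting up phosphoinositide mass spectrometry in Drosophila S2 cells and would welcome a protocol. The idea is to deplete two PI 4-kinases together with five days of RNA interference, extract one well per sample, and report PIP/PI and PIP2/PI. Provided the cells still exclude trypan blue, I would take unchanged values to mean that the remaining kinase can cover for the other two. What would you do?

I would first establish that PI stays put. You are suppressing lipid synthesis for days and dividing by a lipid from the same pathway. In human MCF10A cells, silencing PIP5Kα and PIP5Kγ together lowers measured PI with no significant viability loss. Fly cells depleted of different kinases need not follow suit, but trypan blue cannot tell you.

Begin by choosing the smallest loss that would overturn your claim. Suppose it is 20%. A matching fall in PI per cell would conceal it entirely, since 0.8 divided by 0.8 is 1, however closely your replicates agree.

Next, run at least three independent experiments, each with depleted and control wells seeded and harvested together. Add a PI internal standard at extraction and express PI against that alone. Calculate the depleted-to-control fold change within each experiment, then its confidence interval across experiments.

Keep your ratios if the interval excludes any shift that would change the answer. They offer good precision, and maintained PIP and PIP2 would then make compensation worth pursuing. A substantial drop, whether it comes from fewer cells or less lipid in each, sends you to the next step, as does an interval too wide to judge.

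That step is to normalize to something independent, such as total protein, and see whether the resulting intervals can resolve your chosen loss. Protein is too noisy for changes of around a fifth in the MCF10A double knockdown, so test it before relying on it here.

Should that also fail, report compensation as undetermined and look for inhibitors active against the fly enzymes. Try a 30-minute dose series against vehicle, measure PI again, and confirm with a second compound. Base your conclusions about these kinases on the conditions where PI holds steady.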